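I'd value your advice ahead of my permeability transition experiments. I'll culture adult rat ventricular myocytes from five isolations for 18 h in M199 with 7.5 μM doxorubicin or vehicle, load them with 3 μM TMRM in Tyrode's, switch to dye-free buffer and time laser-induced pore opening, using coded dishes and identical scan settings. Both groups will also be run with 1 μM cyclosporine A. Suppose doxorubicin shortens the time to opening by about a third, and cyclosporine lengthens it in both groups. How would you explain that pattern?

I'd read that as doxorubicin making the permeability transition pore more sensitive to oxidative stress, with opening still regulated by cyclophilin D in both groups.

Illuminating TMRM generates reactive oxygen species inside the mitochondria, so the time to opening reflects how much stress they tolerate. Eighteen hours of doxorubicin can increase oxidant production, deplete antioxidant reserves and disturb calcium handling, all of which would leave them closer to the threshold. The delay with cyclosporine supports the event you're timing being pore opening.

I do wonder whether the groups get the same challenge, since TMRM uptake depends on membrane potential, and identical scan settings don't guarantee identical dye loads. But which way would that push? To produce earlier opening through extra photosensitiser, doxorubicin would have to increase uptake, essentially by hyperpolarising the mitochondria. Healthy resting myocytes are already highly polarised, and after 18 h at 7.5 μM I'd expect the potential to be unchanged or lower. That means similar or less dye and, if anything, a gentler laser challenge, which would tend to understate the sensitisation. So I wouldn't attribute your shortening to unequal loading.

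As for cyclosporine working in both groups, that's what I'd expect, because the laser opens the pore in healthy cells too. It doesn't by itself mean that cyclosporine specifically reverses the doxorubicin injury. If the gap closes with cyclosporine, that would suggest the extra sensitivity depends largely on cyclophilin D. If both times lengthen proportionally, cyclosporine is giving general protection while the doxorubicin effect persists.

I'd average cells within each isolation and compare the four conditions as matched sets with n = 5, using log times to test that interaction. Your main finding would be that doxorubicin cuts the time to cyclosporine-sensitive pore opening by about a third.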